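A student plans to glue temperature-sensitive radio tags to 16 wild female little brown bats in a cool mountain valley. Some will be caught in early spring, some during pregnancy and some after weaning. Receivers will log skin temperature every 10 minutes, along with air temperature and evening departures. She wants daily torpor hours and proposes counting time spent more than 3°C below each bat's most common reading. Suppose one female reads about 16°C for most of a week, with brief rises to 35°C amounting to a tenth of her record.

**1. What would the proposed rule do to this female?**

Her mode would be about 16°C and her cutoff about 13°C, so nearly the whole cold week would count as normal. In wild female little brown bats at a cool site, some individuals do stay cold for days and drag their cutoffs down this way. Others read cold right up to departure, so that reading is no guaranteed substitute. The problem occurs in some early-season females and some that have finished nursing, and pregnant ones can also be cold most of a day.

**2. Would a higher point in her distribution solve it?**

Not for her. A workable rule, though not known to be better, is to drop days missing over 60 minutes, pool each bat's readings, and subtract 3°C from their 80th percentile. Two or more consecutive readings below that cutoff count as torpor. However, the percentile is warm only when more than about a fifth of readings are warm. She has a tenth. In persistently cold bats this rule gives cutoffs in the 20s Celsius and shortens scored torpor.

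**3. What should the student do?**

Before scoring, she should plot every bat with air temperature, departures and three candidate references: the mode, the pre-departure reading and the 80th percentile. She should trust only those on the warm plateau, above about 32°C.

If all three are there, her original rule stands. If some are, she should use a warm one and report how durations depend on the choice. If none is, she must check tag attachment and discard faulty readings, because a detached tag and a torpid bat can both follow air temperature. The first thing to try next is a reference from warm spells, here 35°C, giving a 32°C cutoff. Bats without warm spells get their durations flagged as unreliable.

She should report daily minimum skin temperature, which needs no cutoff but shares any tag error, and test her conclusions with and without flagged bats.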